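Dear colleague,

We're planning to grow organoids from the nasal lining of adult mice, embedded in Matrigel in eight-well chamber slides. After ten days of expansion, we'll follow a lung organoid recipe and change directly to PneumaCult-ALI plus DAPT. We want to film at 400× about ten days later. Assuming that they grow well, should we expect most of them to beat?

Dear colleague,

I wouldn't count on it yet. You are using growth as the sign of readiness for a recipe developed elsewhere. Cultures can multiply equally well while assembling quite differently, and a later step may rely on the assembly.

Your recipe starts with lung spheres that are already hollow, with a free inner surface for cilia. Human nasal swab organoids can instead grow as solid balls and show hardly any beating after a direct switch, probably because the cilia have no space. I can't tell you that mouse cells behave that way. If they do, you'll see sparse movement and might wrongly decide that the medium doesn't suit mice.

Focus through the organoids before changing anything. If most lack a cavity, try the human workaround, which is to enlarge the lumen first. Give them four days in Advanced DMEM/F-12 with only HEPES, GlutaMAX and pen/strep at 1% each, with fresh medium on day 2. You should see more and bigger lumens if it is working. Follow with complete PneumaCult-ALI and 10 µM DAPT, which can give dense beating in human cultures within 6–10 days. Not every lab finds the same, so leave half your chambers on the original plan and compare the share of organoids beating.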